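An agent has bulk as well as a designed function. When the control contains neither, the function receives credit for both.

Consider a light-producing assay for tagged protein inside delivery particles. Particles with no tag can also give light, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this contribution, and the tagged protein is overestimated.

Or consider beetle larvae that lack a digestive enzyme. Feeding them the enzyme improves survival, but boiled enzyme or unrelated protein also helps, probably as accessible food. In each case, material without the crucial property reads somewhere between the blank and the real thing.

**Worked case**

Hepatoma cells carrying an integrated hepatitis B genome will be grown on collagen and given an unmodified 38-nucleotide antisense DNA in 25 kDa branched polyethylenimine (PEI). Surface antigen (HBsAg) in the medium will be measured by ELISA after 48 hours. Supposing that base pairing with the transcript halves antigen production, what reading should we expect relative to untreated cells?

Predicting 50% assumes that the delivered material contributes nothing. Yet the complex is present whatever its sequence, just as the particle is present without its tag and the protein without its activity. Any suppression it causes will be mistaken for antisense potency.

Analogy cannot supply the size or direction, which are facts about this system. Branched PEI with 30–40 nucleotide DNA leaves secreted HBsAg at roughly 40–50% of untreated without any targeting, possibly by hindering antigen particle assembly or release. Viability and e antigen are spared. If the effects multiply, expect a reading of 20–25%.

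The evidence comes mainly from one cell line, so measure the baseline with a non-targeting 38-mer, keeping strandedness, backbone, dose and PEI-to-DNA ratio identical. Free PEI, free oligonucleotide and plasmid complexes are inactive and cannot substitute. Express knockdown relative to this matched complex, and confirm it with a second carrier.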